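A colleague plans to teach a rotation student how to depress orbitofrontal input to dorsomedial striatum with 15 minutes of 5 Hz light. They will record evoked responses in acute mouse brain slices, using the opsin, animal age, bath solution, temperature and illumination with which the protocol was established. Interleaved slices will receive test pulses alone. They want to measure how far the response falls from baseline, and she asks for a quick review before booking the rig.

The frequency and pathway deserve a moment's thought, because a single 5 Hz session delivered to orbitofrontal cortex in awake mice leaves striatal responses near control levels. For that preparation I would suggest two five-minute blocks at 60 Hz, 14 minutes apart. Findings on transfer to awake animals are mixed across labs and pathways, so any later move into living mice should be checked against controls given only test pulses.

Here, however, the recordings are in slices, under the conditions that established the protocol. Nothing is being transferred, and there is no reason to change the frequency or add a pilot.

They should collect a stable baseline, deliver the 5 Hz train and follow the response for the usual period. They can then express each response relative to its baseline and compare the change with the interleaved controls, accounting for slices that come from the same mouse. That routine comparison will show how much depression they get in their own hands. My advice is to book the rig and proceed as written.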